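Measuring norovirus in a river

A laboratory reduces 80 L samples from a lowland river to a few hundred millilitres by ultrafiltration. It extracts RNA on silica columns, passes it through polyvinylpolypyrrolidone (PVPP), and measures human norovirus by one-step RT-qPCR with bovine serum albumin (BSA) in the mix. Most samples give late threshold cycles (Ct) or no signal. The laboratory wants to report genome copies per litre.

Such readings arise from everything the filter retains, including humic substances. Enough can survive both columns to delay amplification, and BSA alone may barely help.

**Add T4 gene 32 protein (gp32) at 25 ng/µL final, alongside non-acetylated BSA at 400 ng/µL.** This protein binds single-stranded nucleic acids and probably assists reverse transcription. It can recover several cycles, meaning tenfold to a hundredfold or more in apparent concentration. Put both proteins in the bulk mix, use it for standards too, and start with 5 µL of template per 25 µL reaction.

The evidence is thin and laboratories differ, so test the recipe. Spike norovirus RNA into your worst extracts and clean water. Compare no additive, BSA, gp32 and both, in triplicate on one plate. Calculate ΔCt as extract Ct minus water Ct, allowing for native virus, and choose the mix with the fewest failures and smallest delay.

Continue spiking every sample. If ΔCt exceeds about two cycles, dilute or purify further and retest. Report negatives that remain inhibited as inconclusive.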